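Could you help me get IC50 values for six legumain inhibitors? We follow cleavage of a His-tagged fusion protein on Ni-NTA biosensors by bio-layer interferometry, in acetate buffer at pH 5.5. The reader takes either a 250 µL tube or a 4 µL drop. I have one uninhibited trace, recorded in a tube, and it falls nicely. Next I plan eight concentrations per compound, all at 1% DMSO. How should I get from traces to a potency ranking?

Move the reactions into drops before collecting any curves. At pH 5.5, tagged protein leaches into a tube at a few percent per minute. Uncorrected, this resembles activity that no inhibitor can abolish and distorts your IC50 values. In a drop, net loss essentially stops, probably through rebinding.

Shaking at 2200 rpm, record a 30-second tube baseline, load to saturation in a drop, and wash for 60 seconds in a tube. Wash for another 30 seconds in a fresh drop containing 1% DMSO, expecting a level trace. Replace it with 4 µL of enzyme plus inhibitor in matching buffer.

Fit roughly seconds 2 to 10 and calculate v = −Δsignal/Δtime, less the drop blank. Keep loading equal and use an enzyme concentration at which rate is proportional to enzyme. Then fit v/v₀ = 1/(1 + ([I]/IC50)^h), where v₀ is the uninhibited rate remeasured in a drop and h is the Hill slope.

Evidence for drop stability is limited, so first confirm that buffer and fully inhibited legumain both give nearly flat traces.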